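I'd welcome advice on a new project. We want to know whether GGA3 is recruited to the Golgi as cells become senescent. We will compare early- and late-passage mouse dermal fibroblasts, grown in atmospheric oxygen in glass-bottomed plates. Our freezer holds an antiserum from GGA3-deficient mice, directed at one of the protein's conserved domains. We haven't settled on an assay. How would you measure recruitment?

Start from the fact that you must pick out one of several similar proteins, in two cell states where their proportions are unmeasured. An antibody's apparent specificity depends on those proportions. A side reaction that is trivial when the target is plentiful can be all you see when it is rare.

GGA3 is barely detectable in mouse dermal fibroblasts, and GGA1, which shares its place at the trans-Golgi network, is well expressed. Brighter staining in old cells could thus reflect GGA1, and you would announce recruitment of the wrong adaptor.

Don't take reassurance from the knockout host. Its serum can recognize GGA1 on blots even though GGA1 is a self protein, and it may do so in fixed cells. I would measure all three GGAs at both passages first, loading 25 µg of lysate beside mouse brain and purified standards, initially 2–8 ng. If GGA3 doesn't show, study senescence in human fibroblasts and blot those too. At each passage, stain cells depleted of GGA3 or GGA1 beside untreated ones, confirming the depletion. Once the signal proves to require GGA3, measure recruitment as the ratio of Golgi to cytoplasmic intensity.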